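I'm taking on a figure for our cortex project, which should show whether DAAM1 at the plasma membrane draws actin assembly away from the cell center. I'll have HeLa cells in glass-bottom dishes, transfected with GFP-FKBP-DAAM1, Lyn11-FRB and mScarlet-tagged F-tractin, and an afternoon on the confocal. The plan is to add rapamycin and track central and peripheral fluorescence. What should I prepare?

An intact actin network keeps this fusion from relocating, so an hour of rapamycin alone would give me movies of barely recruited DAAM1. I need to take the network apart briefly.

My first tube will supply 1 µM rapamycin with 500 nM latrunculin A. Once DAAM1 rims the cells and actin is down to small foci, around 15–20 minutes, I'll rinse with my second, containing just 1 µM rapamycin in medium, and film regrowth right away. I'll also prepare both solutions without rapamycin, so I can measure the redistribution against normal recovery.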